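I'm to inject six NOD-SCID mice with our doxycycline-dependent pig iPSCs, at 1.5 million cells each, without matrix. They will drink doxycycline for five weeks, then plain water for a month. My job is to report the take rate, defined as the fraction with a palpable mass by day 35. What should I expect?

This schedule removes something the cells rely on and then leaves a long wait. Tissue built with outside support may recede without it, so a late inspection can miss earlier growth. Pig grafts of this kind can halve in diameter within a week off doxycycline, probably because they still need the transgenes. For histology, I would grow them to nearly 10 mm and collect about a week after withdrawal.

But shrinkage can only distort a measurement made after it starts, and my count closes on the last day of induction. Nothing afterwards can change it. I'll keep the schedule, palpate as usual, and tentatively expect masses in about half the mice, appearing after two to four weeks.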